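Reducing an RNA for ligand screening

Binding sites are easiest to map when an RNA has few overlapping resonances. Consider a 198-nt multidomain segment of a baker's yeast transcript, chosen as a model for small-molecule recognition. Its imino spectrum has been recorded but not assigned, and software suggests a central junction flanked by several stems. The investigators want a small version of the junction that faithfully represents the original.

Imino signals arise from guanine and uracil protons protected from exchange with water, usually by base pairing. Their positions fingerprint a fold even without assignments. Under constant conditions, a new peak suggests non-native pairing, while a missing core peak suggests lost structure.

This fingerprint need not decay steadily as an RNA shrinks. One cut may release a strand that mispairs, and a deeper cut may remove it. Stopping at the first mismatch can therefore leave an oversized construct. Nor does software reliably identify the last essential nucleotide.

Begin with symmetric truncations spaced 10 nt apart at each end. Add asymmetric combinations, including ones smaller than any misfolded fragments, and regard original peaks that persist in shorter pieces as provisional core signals. Where adjacent fragments bracket a change, examine every length between them, moving only one terminus. Then attempt to shorten the other.

Select the smallest fragment showing the complete core and no additional peaks, and confirm it by imino NOESY. How often single residues prove decisive is unknown, and spectral agreement does not guarantee identical tertiary contacts, so retest screening hits on the full segment.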